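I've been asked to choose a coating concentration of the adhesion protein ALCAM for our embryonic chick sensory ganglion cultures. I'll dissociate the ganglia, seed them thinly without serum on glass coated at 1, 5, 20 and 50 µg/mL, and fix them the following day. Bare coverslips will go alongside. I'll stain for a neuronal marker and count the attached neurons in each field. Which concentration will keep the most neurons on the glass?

When does plain coating mislead? In these chick cultures, axons grow as long on bare glass as on ALCAM, and non-neuronal attachment hardly tracks dose, although ALCAM supports both when tethered on a nonstick surface. Labs differ on this, so for those readouts I'd check my own blanks and doses first.

But I'm counting attached neurons. In the same cultures, that number does respond to ALCAM dose on ordinary glass. I'll coat as planned, compare the counts, and choose the lowest concentration that gives the best attachment.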